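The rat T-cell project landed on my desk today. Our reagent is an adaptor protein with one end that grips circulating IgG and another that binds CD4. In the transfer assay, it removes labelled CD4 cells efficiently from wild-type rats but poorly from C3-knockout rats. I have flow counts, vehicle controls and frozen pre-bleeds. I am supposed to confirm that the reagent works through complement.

The adaptor borrows its antibody from the rat, so equal doses needn't make equal complexes. Animals that grew up without C3 might supply less IgG, or less useful subclasses, and I would mistake that for a complement requirement. I'll measure both in the pre-bleeds, but equal totals won't clear the matter up.

What I really need is to give both strains one batch of polyclonal IgG before challenge. I'll cross genotype with adaptor or vehicle, with and without supplement. The mouse regimen for protein A is 1 mg of human IgG intraperitoneally, 24 hours before transfer. I can't assume that suits rats or this reagent, so I'll pilot binding, dose and harvest time.

Everyone gets cells from one donor pool. Within each strain and IgG condition, I'll take depletion as 1 − (treated target recovery / mean vehicle recovery), checking that IgG alone leaves the cells intact. Then I'll put a confidence interval on the strain difference.

If the knockouts catch up, C3 isn't essential when suitable IgG is available. If they still lag, complement becomes a better candidate.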